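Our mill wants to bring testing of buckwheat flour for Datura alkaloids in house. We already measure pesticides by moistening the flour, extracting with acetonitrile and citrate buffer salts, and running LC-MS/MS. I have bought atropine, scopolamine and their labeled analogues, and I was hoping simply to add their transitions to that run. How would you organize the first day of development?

Spend that day on whether to moisten the flour. Make your default plain acetonitrile on dry flour, with roughly 30 minutes on the shaker before the salts. Near pH 5 your targets are cations, which is probably why providing a water layer depresses their response in spiked tea.

Whether buckwheat follows suit needs checking. Extract it dry and moistened with matching acetonitrile volumes, spiking separate blanks before and after extraction. Divide the before area by the after area without isotope correction, which hides losses. Adopt moistening only if those figures favor it.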